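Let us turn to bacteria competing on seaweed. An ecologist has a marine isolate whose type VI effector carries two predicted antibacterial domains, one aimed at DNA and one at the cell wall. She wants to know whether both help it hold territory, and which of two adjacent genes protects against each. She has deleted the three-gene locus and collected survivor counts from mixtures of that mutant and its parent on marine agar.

The standard approach restores each immunity candidate to that mutant, and its flaw is assuming that removing immunity makes a cell vulnerable. A species may resist its own delivered, functional domain anyway. Both the domain and its protector then vanish from the results. We know of few examples and cannot say how widespread this is.

She should therefore add a second prey species, first confirming that each domain harms it when expressed in the appropriate compartment. For the wall enzyme, that means the periplasm.

Now, this newcomer is exposed to everything else her isolate injects. She must delete all the attacker's antibacterial effectors while preserving immunity and structural genes. It should still export Hcp, and any killing beyond that of a secretion-deficient mutant suggests an overlooked effector.

Into that background go an empty vector, the whole effector or either single-domain truncation, with secretion verified. Each attacker meets both species carrying no candidate, one, the other or both. She compares log counts within species and pairs each truncation with the gene that alone blocks it. Killing confined to the newcomer reveals prey-dependent activity.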